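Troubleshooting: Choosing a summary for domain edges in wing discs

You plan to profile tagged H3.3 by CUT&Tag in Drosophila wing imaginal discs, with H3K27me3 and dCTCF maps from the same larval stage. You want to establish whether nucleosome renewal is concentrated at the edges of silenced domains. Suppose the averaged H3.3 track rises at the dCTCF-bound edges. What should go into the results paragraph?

The rise sits at dCTCF-bound domain edges, a class where H3.3 and new-histone labeling disagree in cultured S2 cells. In those cells, averaged low-salt H3.3 peaks while metabolic labeling dips, although they increase together at GAGA factor sites. Whether discs or CUT&Tag show that disagreement isn't established. In any material, though, H3.3 abundance depends on removal as well as deposition, so your track alone does not measure renewal.

To check it, obtain metabolic labeling of new histones from matching disc cells, since S2 data cannot answer for your tissue. Separate the edges according to the proteins bound within 1 kb, so that contrasting classes don't cancel. Average H3.3 and labeling through each class and into its flanks, and put nucleosome density next to them.

If both signals go up, H3.3 reasonably indicates the direction of labeling for that class. If labeling stays flat or falls, stop using H3.3 as a renewal readout there. Until you have disc labeling, limit the paragraph to H3.3 enrichment at the edges.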